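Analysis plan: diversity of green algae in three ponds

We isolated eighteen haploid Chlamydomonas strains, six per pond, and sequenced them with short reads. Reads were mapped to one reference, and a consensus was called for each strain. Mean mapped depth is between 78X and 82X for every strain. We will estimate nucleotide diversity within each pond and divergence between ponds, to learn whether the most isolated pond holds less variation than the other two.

All eighteen genomes sit at about 80X, so they are both deep and evenly sequenced. Depth distorts population comparisons when some genomes are shallow enough for their calls to lean toward the reference, making them seem too similar. That would call for finding where distance levels off with depth and selecting genomes above that point. This collection has no shallow group, so we will run the standard analysis without a depth cutoff, depth matching or correction.

1. We will apply routine masks to each strain for poor mapping, low-quality or heterozygous calls, positions near indels, and long tracts shared with relatives.

2. For every pair, we will count differences and divide by the positions called in both strains, including invariant positions.

3. We will average these distances within ponds for π and across ponds for Dxy, reporting each chromosome separately.

Lower diversity in the isolated pond, if it exceeds sampling uncertainty, will be read as biological. Absolute values may still run somewhat low, because highly divergent reads can fail to map at any depth.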